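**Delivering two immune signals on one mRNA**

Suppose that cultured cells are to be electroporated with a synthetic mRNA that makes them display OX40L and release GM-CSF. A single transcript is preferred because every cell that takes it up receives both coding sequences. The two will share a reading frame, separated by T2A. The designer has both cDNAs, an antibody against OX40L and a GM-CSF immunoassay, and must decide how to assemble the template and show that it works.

Begin with the topology of each product. OX40L is a type II membrane protein, with its N-terminus in the cytosol and its receptor-binding C-terminus outside. When such a protein shares a 2A-linked frame with a secreted protein, it should go first by default.

The opposite order looks attractive because 2A leaves about twenty residues on the upstream product and only a proline on the downstream one. However, a type II ligand in second place can almost vanish from the surface while its partner is secreted normally. A native binding end is of little use on a protein that is not displayed. The mechanism is unknown, although the upstream signal peptide may commit the ribosome to the translocon and disturb the next protein's insertion.

1. Place full-length OX40L directly after the Kozak sequence, with its signal anchor intact, no added signal peptide and no stop codon.
2. Continue in frame with T2A, accepting the extracellular remnant.
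3. End with GM-CSF, including its own signal peptide and a stop codon.
4. Prepare the reverse order as well, and a control mixture of two single-gene mRNAs. Deliver the same total RNA mass in each condition.
5. Measure OX40L by flow cytometry on intact cells and GM-CSF in the medium. About 48 hours suits plasmids, but mRNA expression often peaks sooner, so include an earlier sample. Reject an arrangement that loses either product.
6. Assess activity in an immune-cell co-culture, and immunoblot for uncleaved protein if it is low. The remnant may cost some potency, but weak co-culture activity alone does not justify discarding a well-expressed design.

Support for this default is narrow, resting on plasmids encoding 4-1BBL and IL-12 with T2A in one cell line. Steps 4 and 5 establish whether it holds for a new pair. It should not be extended to type I proteins, IRES vectors or separate promoters.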